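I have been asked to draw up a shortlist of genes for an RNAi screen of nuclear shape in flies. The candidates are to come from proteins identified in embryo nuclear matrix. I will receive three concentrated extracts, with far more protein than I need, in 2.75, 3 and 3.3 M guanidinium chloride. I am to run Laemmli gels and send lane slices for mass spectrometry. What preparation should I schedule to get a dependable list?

A protein list like this comes from whatever enters the gel, is digested in the slices, and yields recognizable peptides. So my shortlist depends on getting enough protein into each lane reproducibly. It does not require complete recovery.

My reflex would be to precipitate everything, because guanidinium throws dodecyl sulfate out of solution. But abundant fly nuclear matrix extracts at around 3 M give reproducible in-gel identifications despite the aggregate in the wells. Cleanup would add handling that this job does not require.

I will even out the salt first, as differences can distort lanes. Below 3 M, a volume V at molarity C takes V(3 − C)/5 of 8 M stock, so 200 μl of the weakest extract gets 10 μl. Above 3 M, it takes V(C/3 − 1) of water, so 200 μl of the strongest gets 20 μl. I must use the new protein concentrations when matching loads.

Next I will add 25 μl of 5× Laemmli buffer to 100 μl of each, giving about 2.4 M guanidinium, then boil and load into roomy wells. I will hold the gel at 80 V until I can see the aggregate and the dye front has entered the stacking gel. Then I will cut the power, flush every well, and put fresh buffer in the gel compartment. After that, I can finish the run, stain and slice as usual. Some of those steps may be dispensable, but this is the version known to work, so I will keep them.

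I cannot say how much protein the aggregate carries off. An undetected protein is therefore not excluded from the matrix, and ranking by abundance would call for a recovery check. I will load without cleanup and shortlist the genes whose proteins turn up in all three extracts.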